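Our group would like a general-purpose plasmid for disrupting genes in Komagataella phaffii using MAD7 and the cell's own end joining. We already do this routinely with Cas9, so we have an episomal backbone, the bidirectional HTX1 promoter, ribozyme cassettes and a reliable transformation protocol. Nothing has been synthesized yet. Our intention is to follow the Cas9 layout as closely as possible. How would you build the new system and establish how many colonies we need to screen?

Keep the backbone, promoter and ribozymes, but redesign the nuclease gene. The familiar Cas9 recipe of human codons and an SV40 nuclear localization signal tends to leave MAD7 barely functional in this host.

First, choose the signal. Fuse the one from K. phaffii Set7 in frame to the end of full-length MAD7, moving the stop codon to after the signal. Leave SV40 out, as combined signals are untested.

Second, treat the DNA sequence as part of that same choice. Find a human-optimized MAD7 known to work with Set7 and have it synthesized unchanged. "Human-optimized" describes many different genes, and even with Set7, some edit most colonies while others edit only a minority. Failing that, build several versions side by side, or take the developer's E. coli-optimized gene. Set7 does not rescue every sequence: a host-optimized gene may fail with it and yet show some activity with SV40.

Third, adopt the developer's E. coli guide scaffold, which offers a modest advantage at most.

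Fourth, try the finished plasmid on GUT1. Check 40–70 randomly picked transformants for weak growth on glycerol and confirm several by sequencing. A low mutant fraction should send you back to the signal and coding sequence, along with the guide. Far fewer colonies than with empty vector suggests toxicity. This check matters because the evidence comes largely from a single locus and vector, and may not extend to other promoters.

Finally, try several guides for every new gene and estimate the edited fraction p. Screening n colonies finds at least one mutant with probability 1 − (1 − p)^n. For 95% confidence, round up ln(0.05)/ln(1 − p), which gives 14 colonies at p = 0.2.

Expect more failed targets than you are used to, and retain Cas9 wherever licensing and target sites allow it.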